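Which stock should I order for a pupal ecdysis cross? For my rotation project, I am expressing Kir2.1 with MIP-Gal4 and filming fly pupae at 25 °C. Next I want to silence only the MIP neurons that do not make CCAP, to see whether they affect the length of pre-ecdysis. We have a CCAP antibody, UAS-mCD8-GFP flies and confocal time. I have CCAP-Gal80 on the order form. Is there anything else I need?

Add Pburs-Gal80 and Burs-Gal80, and make one of them your starting line. Gal80 protects a cell only if there is enough of it for the Gal4 present, and a matching gene name cannot promise that. Against MIP-Gal4, CCAP-Gal80 leaves residual activity in the CCAP cells of abdominal neuromeres 1–4, the very ones needed to start ecdysis. Those cells also make both bursicon subunits, and either bursicon line shuts the driver down there.

I would proceed in this order.

1. Write out the markers by segment. Your critical cells in neuromeres 1–4 have CCAP, MIP, allatostatin CC, Burs and Pburs. The CCAP/MIP cells in 8–9 are mapped as having no bursicon.

2. Build MIP-Gal4, UAS-Kir2.1 animals with each Gal80. Pburs has the narrower pattern of the two bursicon genes.

3. Decide whether 8–9 must be spared too, since a bursicon line should leave them silenced. For a claim strictly about non-CCAP neurons, try CCAP-Gal80 together with the bursicon line. That combination is untested and needs its own validation.

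4. Put every candidate with MIP-Gal4 and UAS-mCD8-GFP, then stain for GFP and CCAP at the stage you film. Go through each relevant segment, looking for CCAP without GFP in the spared cells and continued GFP in your targets. Don't substitute CCAP-Gal4 in this test, because blocking one driver doesn't establish blocking another.

5. Score the interval from pre-ecdysis onset to ecdysis onset with each Gal80, with none, and in parental controls. Read the times beside the images, as lines can differ in both leakage and coverage.

Pupae with CCAP-Gal80 can switch, even early, despite the leak, so behavior alone won't demonstrate protection. That line may do if you only need the cells functional. Also, the preference for bursicon lines comes from qualitative reporter staining in wandering larvae, which is why step 4 is worth your confocal time.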